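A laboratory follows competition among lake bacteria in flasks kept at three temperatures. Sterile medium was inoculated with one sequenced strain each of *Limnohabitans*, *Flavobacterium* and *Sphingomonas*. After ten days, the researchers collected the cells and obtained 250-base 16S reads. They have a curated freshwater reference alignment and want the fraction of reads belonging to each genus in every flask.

The usual approach takes the nearest label in a fixed alignment, and its weakness is that it inherits any errors in the references. Whether that matters follows from how reads acquire their differences.

Suppose a read differs from its correct reference at a positions and from the closest competing genus at b positions. Its margin is b − a. If alignment errors can shift each count by up to e, the correct reference still wins whenever b − a > 2e.

Between *Limnohabitans* and neighbours such as *Polaromonas*, the margin may be only a few bases. Lake samples containing both therefore warrant joint realignment with all neighbouring genera and tests at different sequence lengths.

These flasks, however, received three known strains from different classes. Their reads differ at dozens of positions, so a few shifted bases cannot reverse the ranking, and no neighbouring genus was added.

Use the fixed alignment as usual. Match the assigned groups to the three strains, flag unexpected sequences as possible contaminants, and calculate each fraction as that genus's reads divided by all retained reads.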